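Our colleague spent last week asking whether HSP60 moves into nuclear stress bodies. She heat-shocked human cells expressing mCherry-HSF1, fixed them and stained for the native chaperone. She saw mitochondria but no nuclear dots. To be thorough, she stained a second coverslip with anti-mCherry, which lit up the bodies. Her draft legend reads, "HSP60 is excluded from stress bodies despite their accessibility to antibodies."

The legend claims more than the controls allow. Her second coverslip shows that an antibody can reach mCherry, but HSP60 could sit beside it with its epitopes covered. Good mitochondrial staining cannot exclude that either. Such misses are only thinly documented, so she should test her reagent directly.

The missing sample contains stress bodies with visible HSP60. She should fuse GFP to HSP60 lacking its mitochondrial import sequence, keeping the epitopes, and express it both alone and with mCherry-HSF1. Heat shock and anti-HSP60 staining should match the experimental coverslips, with far-red detection throughout and separate endogenous exposures.

In cells where diffuse fusion stains, including weak expressers, she should outline the green bodies. She should then compare GFP and antibody enrichment, each calculated as body over nearby nucleoplasm after removing background.

Enrichment in both would justify "no detectable enrichment" for her original images. Enrichment in GFP alone would expose a blind stain, while a fusion that avoids the bodies would validate nothing. For now, the legend should say that recruitment is undetermined.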